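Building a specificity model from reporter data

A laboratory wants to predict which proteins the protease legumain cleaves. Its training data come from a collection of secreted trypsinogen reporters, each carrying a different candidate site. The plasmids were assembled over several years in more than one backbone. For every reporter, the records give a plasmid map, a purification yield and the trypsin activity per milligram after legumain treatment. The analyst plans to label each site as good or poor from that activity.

Such measurements arise in two stages. Cells must first make activatable zymogen, and the protease must then cut it. Trypsinogen's acidic propeptide can affect the outcome independently of which site is chosen. Where a site replaces it, expression can drop and activity can be around four times lower. Normalising by mass does not remove this effect, so a model may learn backbone differences as though they were cleavage preferences.

Before assigning labels, sort the plasmids by whether they retain the propeptide. Treat poor scores from those lacking it as unresolved, especially where yield was also low. Rebuild the reporters that lack it in the order signal peptide, entire native propeptide, candidate site and mature trypsin, so that cleavage exposes the exact mature N-terminus. Assay original and rebuilt versions together in enterokinase-free buffer, following time courses with and without legumain. Keep yield and activity per milligram as separate measurements, and train only on scores from the common, propeptide-bearing scaffold.

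A fixed correction factor is no substitute for rebuilding. The effect is documented for just one site and one expression host, so its size must be measured for the collection at hand.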